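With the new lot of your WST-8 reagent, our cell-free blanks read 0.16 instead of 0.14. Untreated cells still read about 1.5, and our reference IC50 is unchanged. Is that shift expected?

Yes, a shift of 0.02 is consistent with normal variation between lots, and you can keep using the reagent as before. Cell-free WST-8 blanks commonly read around 0.1 to 0.2 at 450 nm, depending on the medium, volume and incubation time. The reagent has a little color of its own and forms a small amount of formazan without cells, and both can differ slightly with lot and storage history.

Your own controls are the best evidence that performance is unaffected. After blank subtraction, your untreated signal has gone from about 1.36 to 1.34, a change of roughly 1.5%, which is smaller than typical scatter between replicate wells. The signal is still more than nine times background, and the unchanged reference IC50 shows that you're getting the same biological answer.

Continue to include at least three blank wells on each plate, with the same medium, reagent volume and incubation time as your samples. Subtract that plate's mean blank, and check that your analysis template doesn't have 0.14 entered as a fixed value. Results expressed as a percentage of each plate's untreated control should remain comparable across the two lots. Recording the lot number and the new blank will also give you a useful baseline.

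The blank would only need attention if it kept climbing over successive runs, for example toward 0.3 under the same conditions. Light exposure or prolonged warm storage would be the first things to check, so keep the bottle dark and at the temperature on the label. Reading medium alone beside fresh medium with reagent would then show which component was contributing. With your current readings, no further testing is needed.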